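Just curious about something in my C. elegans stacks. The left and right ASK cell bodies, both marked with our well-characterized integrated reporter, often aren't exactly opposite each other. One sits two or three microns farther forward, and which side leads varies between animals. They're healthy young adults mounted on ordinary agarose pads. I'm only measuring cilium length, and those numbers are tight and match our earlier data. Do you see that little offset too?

That small offset is normal. Left and right partners have stereotyped neighborhoods, but their cell bodies aren't fixed at exact mirror positions, and two or three microns is only about a cell body's width or less. They're packed among other neurons around the pharynx and settle a little differently in each animal.

Mounting adds to it. A slight bend in the head puts one side ahead of the other, and pressure from the coverslip can nudge cells as well. Having the leading side vary between healthy animals is just what you'd expect from ordinary variation and posture.

It shouldn't affect your measurement, either. The cilia sit at the dendrite tips in the nose, far from the cell bodies, and their length from base to tip doesn't depend on exactly where the soma lies. With tight numbers that match your earlier data, there's no reason to exclude these animals or add controls, so carry on as you are.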